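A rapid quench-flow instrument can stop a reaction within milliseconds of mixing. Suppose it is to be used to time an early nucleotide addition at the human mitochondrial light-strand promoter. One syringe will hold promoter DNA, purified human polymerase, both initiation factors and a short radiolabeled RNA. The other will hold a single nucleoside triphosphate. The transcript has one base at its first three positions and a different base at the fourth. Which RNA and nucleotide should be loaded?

Load the 5′-phosphorylated trimer matching +1 to +3, and mix it with the nucleotide for +4. With purified human proteins at this promoter, that primer is extended efficiently and specifically, even though its bases are all alike.

A dinucleotide looks simpler, but single-nucleotide reactions are exactly where it misbehaves in this system. With the repeated nucleotide it slips and gains extra copies, so primer consumption no longer represents one defined addition. With the +4 nucleotide it yields a dead-end trimer equivalent to +2 to +4. Starting from that shifted trimer gives poor priming. Rapid mixing supplies the same ingredients and offers no reason to expect protection from these reactions.

Begin with final concentrations of 100 nM template and 10 µM trimer. Quench at a series of times, extending into minutes if the signal is weak, and resolve the three-base and four-base RNAs on a denaturing gel. Multiply the product's fraction of total lane counts by the primer concentration. Plot that value against time, and take the rate of product formation from the initial slope.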